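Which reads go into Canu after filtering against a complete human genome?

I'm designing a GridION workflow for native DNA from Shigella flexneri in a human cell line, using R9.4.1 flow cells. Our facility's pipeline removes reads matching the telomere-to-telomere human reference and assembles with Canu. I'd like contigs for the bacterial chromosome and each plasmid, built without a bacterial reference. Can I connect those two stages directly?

I would try a Dam methylation filter between them, since an unaligned read isn't necessarily bacterial. With hg38 and Flye, assembling all non-host reads from such cultures gives bogus plasmids consisting of human repeats, and the chromosome tangles with the largest plasmid. Keeping just the Dam-marked reads gives a genome consistent with the known one, though not always a single-piece chromosome. Human cells lack Dam, so the mark is positive evidence of origin.

The advantage isn't established with a complete host reference or Canu, so check it in your pipeline.

Basecall with a 6-methyladenine model for your pores, keeping the tags, and subtract the host as planned. Then extract every remaining read that has a methylated adenine in at least one of its own Dam recognition sites. Run Canu once on the full remainder and once on this subset, holding your normal quality filter and all settings constant.

If the subset produces fewer host-repeat contigs and a simpler graph while preserving the bacterial sequence, make the filter a permanent stage.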